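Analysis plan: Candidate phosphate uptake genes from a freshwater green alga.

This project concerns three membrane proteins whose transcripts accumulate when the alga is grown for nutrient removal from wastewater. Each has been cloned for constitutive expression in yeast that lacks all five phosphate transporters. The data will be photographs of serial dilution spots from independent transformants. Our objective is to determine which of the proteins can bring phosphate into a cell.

Required data. Classification requires matched plates at 0, 0.1, 1 and 10 mM phosphate, with and without 1 mM glycerol-3-phosphate (G3P). Phosphate-only plates risk false negatives because the candidate must satisfy total demand, whereas G3P sustains the host so that smaller contributions may register. Inocula will be raised on 1 mM G3P, washed, and starved of phosphorus for four hours.

Outcome. We will score growth relative to the same plate's empty-vector mutant, at about day three with G3P and through day six without. Known-transporter and wild-type controls will identify the most discriminating concentrations.

Decision rules.

- Rescue on phosphate alone will count as strong evidence.
- A phosphate-dependent advantage seen only with G3P will suggest weak activity.
- An equal advantage on G3P alone will not count as transport.
- Only failure in both series will be reported as no detectable activity.

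Verification. Because the supplement's benefit is sparsely documented, positives must also exceed the vector in liquid growth and phosphorus per dry mass, using 1 mM G3P, 1 mM phosphate and at least three biological replicates. Conclusions will apply to yeast only, with direct proof left to radiolabeled uptake.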